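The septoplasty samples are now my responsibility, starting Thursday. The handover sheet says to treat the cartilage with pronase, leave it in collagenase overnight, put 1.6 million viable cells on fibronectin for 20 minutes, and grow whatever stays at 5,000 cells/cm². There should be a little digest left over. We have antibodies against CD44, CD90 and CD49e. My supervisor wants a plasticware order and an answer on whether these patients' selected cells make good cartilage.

Fibronectin holds on to far more than progenitors in a fresh human septal digest, and about half the cells can bind in 20 minutes. If I borrowed the articular figure of 10%, I'd be about fivefold short. Our CD49e antibody won't help me forecast, since very few fresh cells may stain even when plenty attach.

First comes the order. My central estimate is 0.55 × 1.6 million, or 880,000 cells. A donor range of 35–70% gives 560,000 to 1.12 million. Dividing the top figure by 5,000 gives 224 cm², so I need three T75s for that fraction.

On the day, I'll pool the supernatant with every wash, count it, and subtract from what I loaded. Anything lost in a pipette will look like attachment, so I'll check against microscope fields too.

That pool must stay out of the waste. I'll culture it and the leftover unsorted digest, order flasks for both, and compare the three populations at the same passage. They will probably grow much alike.

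I need to stain on day zero as well as after expansion. Culture alone makes most of these cells positive for CD44 and CD90, and I could easily credit that to selection.

For my supervisor's real question, I'll grow each population in alginate for 21 days, assay glycosaminoglycan and stain the matrix. Attached cells have no demonstrated edge over unsorted ones there. Collagen findings disagree, so I'll measure types I and II in all three. Whether unattached cells are multipotent is also unsettled, which calls for parallel bone, fat and cartilage inductions.

Without a matrix benefit, I'll recommend unsorted digest. If we actually want progenitors, I'll clone at low density and test for sustained proliferation.

The evidence is thin enough to hide a small benefit, and experience elsewhere is mixed. I'll adjust my numbers after the first digests and repeat everything over several donors.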